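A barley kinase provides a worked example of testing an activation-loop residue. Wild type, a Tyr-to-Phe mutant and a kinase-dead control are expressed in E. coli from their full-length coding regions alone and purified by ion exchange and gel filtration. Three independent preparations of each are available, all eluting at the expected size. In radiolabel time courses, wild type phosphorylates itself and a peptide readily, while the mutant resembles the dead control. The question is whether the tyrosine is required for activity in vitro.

Begin by asking what protein was actually assayed. When kinases are purified as fusions, the partner can affect a mutant differently from wild type, so that one substitution appears harmless with MBP and crippling with GST. Such results need comparison across tags. These barley proteins were expressed from their coding regions alone and have never carried a tag. There is no fusion partner to influence either the assay or folding during expression, and the ordinary direct comparison is appropriate.

1. Determine the concentration of each preparation and confirm that the reactions contained equal molar amounts of kinase, with identical ATP, magnesium and peptide concentrations.
2. Plot incorporated phosphate against time and fit the linear portion. Treat autophosphorylation and peptide phosphorylation separately.
3. Confirm that wild type lies well above the dead control, so that the assay could detect partial activity.
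4. For each set of preparations, divide the mutant rate minus the dead rate by the wild-type rate minus the dead rate.
5. Report the mean and spread across the three independent sets. Where the mutant cannot be distinguished from background, give the detection limit as an upper bound on its activity.
6. If both ratios are consistently near zero, as the time courses suggest, conclude that the tyrosine is required for activity in vitro under these conditions, in the sense that phenylalanine cannot replace it.

The normal gel-filtration profiles argue against gross aggregation as the explanation. Building GST and MBP versions would only introduce a variable that this experiment does not contain, so the conclusion can be reported without them.

Keep the wording within the question asked. The result does not show that the tyrosine is phosphorylated, which would need direct detection. Its importance in barley is also a separate matter, tested by expressing mutant and wild type from the native promoter in a null background at comparable protein levels.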